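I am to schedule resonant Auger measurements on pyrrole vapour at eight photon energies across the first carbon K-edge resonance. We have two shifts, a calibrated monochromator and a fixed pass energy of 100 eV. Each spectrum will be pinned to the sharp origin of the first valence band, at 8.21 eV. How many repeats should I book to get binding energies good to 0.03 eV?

Before counting repeats, I notice that our landmark was chosen under one kind of excitation and will be used under another. A line is recognised by its place in a pattern. If the measurement rearranges that pattern, I can pick the wrong line every time, and averaging will only make me surer of it.

Here the pattern is the first band's vibrational envelope. The nuclei move while the core hole lasts, so the origin can fade among its neighbours although its energy is unchanged. If I label a vibrationally excited peak 8.21 eV, my kinetic energies will be too high and my binding energies too low, probably by one to a few tenths of an eV. That would swamp our target.

So the reference must be the band whose envelope changes least on resonance, even if it is blunter. I'll book a calibrated direct spectrum first, then one pass through all eight energies. At each, I'll overlay the isolated one-hole bands on their direct counterparts at matched resolution, letting height and offset vary. The steadiest measurable band supplies the peak, and the same feature in the direct spectrum supplies BE_ref. From its measured position, KE_ref, I'll calculate Δ = (hν − BE_ref) − KE_ref and add that to each kinetic energy axis. Then I'll set the repeats from that peak's scatter, leaving room in the 0.03 eV for uncertainty in BE_ref and residual changes of shape.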